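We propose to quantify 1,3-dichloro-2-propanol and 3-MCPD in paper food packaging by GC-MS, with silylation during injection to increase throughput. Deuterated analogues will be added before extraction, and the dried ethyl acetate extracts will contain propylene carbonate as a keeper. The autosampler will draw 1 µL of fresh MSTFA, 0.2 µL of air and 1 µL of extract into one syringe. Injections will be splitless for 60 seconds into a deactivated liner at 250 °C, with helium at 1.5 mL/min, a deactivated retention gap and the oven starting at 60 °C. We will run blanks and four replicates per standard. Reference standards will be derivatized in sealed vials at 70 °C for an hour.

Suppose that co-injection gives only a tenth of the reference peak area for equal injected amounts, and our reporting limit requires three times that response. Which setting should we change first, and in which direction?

A tenth of the reference area at equal injected amounts points to poor conversion or poor transfer. Extraction losses cannot explain that comparison, and the deuterated analogues will correct the ratio without restoring the missing signal. Water is an unlikely cause with dried extracts and fresh MSTFA, and neither ethyl acetate nor propylene carbonate has an active hydrogen to consume the reagent, which is already in enormous excess. Deactivated surfaces make severe adsorption unlikely. A minute at 1.5 mL/min should also sweep most of an ordinary liner, so a longer splitless period is unlikely to triple the response.

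That leaves incomplete silylation, for which the usual remedy is a hotter inlet. However, the reference reaction takes place in a concentrated liquid, whereas the air gap keeps your reagent and extract largely apart until injection. At 250 °C, ethyl acetate and MSTFA evaporate very quickly, diluting the reagent several hundredfold and removing the liquid that stabilizes the polar intermediates of silyl transfer. Even the keeper, which boils near 242 °C, should not last long. More heat would probably shorten the useful contact further. Some reaction may resume after condensation in the retention gap, but that film is relatively cool and also temporary.

A cooler inlet should instead let the propylene carbonate persist as a polar film, holding the chloropropanols together with dissolved MSTFA while they are still hot enough to react quickly, although results differ between labs on whether a cooler inlet improves the response. The opposing risk is that the same film retains the derivatives until the split vent opens, so I expect the response to pass through a maximum as the temperature falls. I am fairly confident that conversion is the limitation, moderately confident of this direction, and less sure that one change will deliver the full threefold gain.

I recommend lowering the inlet temperature first, trying about 200, 160 and 120 °C with the other settings fixed. At each temperature, inject the vial-derivatized reference in the same keeper mixture so that you can distinguish better conversion from poorer transfer. Choose the temperature at which both analytes reproducibly reach at least 30 percent of the original reference area.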